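Protein-coated beads are meant to stand in for malaria parasites when researchers test whether antibodies prompt white cells to engulf them. Live parasites, however, can be swallowed at far lower antibody concentrations, possibly because their dense natural coat holds antibody better, although handling may also matter.

Staining cells is meant to reveal which antibody fragments recognise a receptor's outer face. Some bind only when a particular drug occupies the receptor, possibly because selection favoured fragments that touch both, and a drug-free test misses them. In each case, an incomplete setting understates a real interaction.

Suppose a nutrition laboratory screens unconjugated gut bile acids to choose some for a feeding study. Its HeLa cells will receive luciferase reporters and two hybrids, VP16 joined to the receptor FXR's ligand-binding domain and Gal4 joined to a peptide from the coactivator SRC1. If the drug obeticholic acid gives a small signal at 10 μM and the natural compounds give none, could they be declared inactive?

The receptor is being tested with little of its usual company, which can push modest binding below detection. FXR's partner RXR is the counterpart of the native coat or the bound drug, and is probably in short supply. Without extra RXR, chenodeoxycholic and lithocholic acids can falsely appear unable to recruit SRC1, so the laboratory might discard good candidates.

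The negatives need retesting with cotransfected RXR, although Gal4 provides the DNA binding. Unlike the antibody fragments, this assay cannot count on a drug for rescue: with another coactivator, PGC-1α, even obeticholic acid can appear inert. Titrate unfused RXRα plasmid around 5 ng per well of a 96-well plate, including wells without it and using chenodeoxycholic acid as a weaker control. Then repeat the screen at the lowest dose that works reliably.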